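Healthy neurons in prion-infected brain slices might suggest that the infection is harmless. But slices from normal mice degenerate months later than slices that overproduce prion protein, so a schedule adapted from the latter leaves a protective drug nothing to prevent. Any endpoint borrowed from fast cases can make slow damage look absent.

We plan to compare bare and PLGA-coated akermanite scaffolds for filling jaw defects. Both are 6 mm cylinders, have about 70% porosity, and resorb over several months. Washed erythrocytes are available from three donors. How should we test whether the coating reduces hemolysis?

Contact here is prolonged, and gradual injury escapes a brief test. The bare scaffold corresponds to the untreated slice: until it does damage, the coating cannot show a benefit. Reactive ceramics that look equally harmless at one hour can differ greatly by 24, probably because they keep altering the medium.

1. Prepare separate triplicates for 1 and 24 hours at 37 °C, starting with 90 mg scaffold in 0.9 mL of 1% erythrocytes.
2. Give each time its own saline control, water-lysed control and cell-free scaffold blanks.
3. Spin twice, read A541 minus A700, subtract blanks, and scale between that time's controls.
4. Report both times, and judge the coating at 24 hours.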